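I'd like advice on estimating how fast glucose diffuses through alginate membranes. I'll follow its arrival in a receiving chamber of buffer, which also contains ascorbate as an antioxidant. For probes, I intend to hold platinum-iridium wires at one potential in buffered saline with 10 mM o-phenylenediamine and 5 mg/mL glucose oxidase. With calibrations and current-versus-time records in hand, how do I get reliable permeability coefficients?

Most people would confirm ascorbate rejection and go straight to fitting the traces. That can leave your small early glucose signals lost in noise or shifting ascorbate background. Films from 10 mM monomer are about 50-fold less sensitive than those from 300 mM, yet both reject more than 99% of ascorbate current. Calibration rescales a weak signal together with its errors.

Settle the probes first, starting from 300 mM. Not every lab finds the same trend, so build several at each concentration under otherwise matching conditions. Measure their glucose slopes and their ascorbate-to-glucose current ratios, using 1 mM of each compound. The better recipe has the steeper slope and smaller ratio.

Then subtract each trace's baseline and divide by that probe's slope to obtain concentration. Fit the steady rise while the stirred receiver is still much more dilute than the donor. Permeability is receiver volume times that rate, divided by the product of membrane area and donor concentration.

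Run the membranes with 300 mM probes if they are clearly superior, and with your planned probes if not.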